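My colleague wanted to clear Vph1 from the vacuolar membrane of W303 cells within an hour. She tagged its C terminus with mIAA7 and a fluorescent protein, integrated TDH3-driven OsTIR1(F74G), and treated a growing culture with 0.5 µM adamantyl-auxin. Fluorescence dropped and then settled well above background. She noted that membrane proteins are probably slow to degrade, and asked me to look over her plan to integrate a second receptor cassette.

She should skip the second cassette and replace TDH3 with ADH1. Moderate expression already provides enough receptor, while an excess can leave more Vph1 behind and increase its loss before treatment. Membrane location is no reason to accept this plateau, since with ADH1 she can expect roughly 90% removal in 30 minutes and over 95% in an hour.

To confirm the improvement, she should run both strains together, subtract untagged background and divide by time-zero signal. Comparing untreated cells with a tagged, receptor-free strain will reveal basal loss separately.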